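A cryogenic mill is meant to reduce dried root to fine powder with a magnetically driven impactor. Its fastest setting can leave larger particles than a moderate one, possibly because each stroke is cut short. More input need not give more product, so settings must be judged by the finished material.

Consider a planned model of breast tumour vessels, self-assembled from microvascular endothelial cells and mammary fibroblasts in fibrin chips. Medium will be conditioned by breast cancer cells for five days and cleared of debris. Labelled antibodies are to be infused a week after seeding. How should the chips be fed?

Again there is an adjustable drive, and its upper range may damage the product. Conditioned fraction takes the place of impact rate, and perfusable tumour-like vessels that of fine powder. Colorectal medium at half or more elevates tumour markers further but distorts networks until flow is unreliable. Breast cancer medium may do likewise, causing antibody delivery to be underestimated.

Take one-third, the workable colorectal dose, as a provisional start from 48 hours, and test fractions around and below it. Follow its accompanying schedule by removing supplemental VEGF and FGF at 24 hours. Pilot their retention too, since this yields perfusable unconditioned vessels in some laboratories. On day seven, select a condition whose vessels are more tortuous than controls and reliably carry 70 kDa dextran.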